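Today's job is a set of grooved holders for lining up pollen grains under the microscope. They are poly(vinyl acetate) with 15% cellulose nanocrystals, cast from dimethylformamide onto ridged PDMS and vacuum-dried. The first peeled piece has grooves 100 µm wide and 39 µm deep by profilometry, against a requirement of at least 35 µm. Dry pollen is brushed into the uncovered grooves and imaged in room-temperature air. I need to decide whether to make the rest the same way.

I know that cast grooves in this composite can mislead. When the film is soaked and thermally bonded to a cover, it softens and loses half or more of its groove depth. For that kind of device, I would press the dried film on its mold at 90 °C for an hour before peeling. For an implant, I would also narrow the channel so that its wet roof stayed off the floor.

These holders, though, are used dry and uncovered at room temperature. Nothing softens them, and there is no roof to sag. The surface that the profilometer traced is the surface the pollen will sit in, so I can take 39 µm at face value.

Plain casting also gives the best depth. Pressing would make the grooves somewhat shallower and use up margin for no benefit here.

I'll cast the rest as before, dry them under vacuum at 60 °C for a week, and peel them. Then I'll scan a few positions on each and accept those that reach 35 µm.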